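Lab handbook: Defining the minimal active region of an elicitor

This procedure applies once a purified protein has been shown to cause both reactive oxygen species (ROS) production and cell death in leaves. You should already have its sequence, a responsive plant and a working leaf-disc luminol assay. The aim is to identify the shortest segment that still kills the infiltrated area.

1. Find the ROS core with overlapping synthetic 30-mers at 1 µM, retesting negatives at 10 µM to catch weak activity. Trim the active overlap, comparing potency.

2. **Map death with carrier fusions, because ROS-active peptides can fail to kill even when their sequence suffices in a fusion.** Express the core, a version with four native residues added per side, and truncations behind His-tagged maltose-binding protein (MBP) in E. coli. Nickel-purify without cleavage.

3. Titrate full-length protein from 1 nM to 1.5 µM. To avoid underdosing, apply equimolar fusions well above the half-maximal concentration, for instance at 1 µM.

4. Control each leaf with identically purified MBP and full-length fusion, since leaves vary. Score days two to five in three independent experiments.

5. Compare free and fused core, because the evidence covers one family. Reliably lethal peptides remain usable.

6. Declare inactivity only when a mass-verified fusion repeatedly resembles MBP while a longer one kills.

7. Test specificity by alanine scanning both responses, then confirm in full-length protein. Report readout, format and dose, since minima can differ.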